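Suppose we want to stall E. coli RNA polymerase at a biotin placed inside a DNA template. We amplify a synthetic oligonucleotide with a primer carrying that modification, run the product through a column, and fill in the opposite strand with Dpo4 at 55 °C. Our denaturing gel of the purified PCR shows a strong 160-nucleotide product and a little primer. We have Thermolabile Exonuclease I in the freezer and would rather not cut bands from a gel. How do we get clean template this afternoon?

Run another column as soon as the 55 °C incubation ends. I know the exonuclease works in the buffer you already have, but think about what else is in that tube. At 37 °C, primers can hold on to each other through short matches that melted at 55 °C. Dpo4 is still working, and it has dNTPs, so it can extend those pairs into dimers. Your exonuclease eats only single strands, and you cannot assume it gets there first.

The column takes away polymerase and nucleotides, so any primer that slips through stays digestible. Bring the eluate to 1X ThermoPol buffer, add 0.5 µl of exonuclease per 100 µl, and give it 4 minutes at 37 °C. Park it on ice until the block reaches 80 °C, heat for 1 minute, and purify once more.

When may you skip the extra column? Only when a sensitively stained denaturing gel shows that PCR left no detectable primer. This advice rests on one laboratory's qualitative experience, so run samples from before and after digestion and look for new short bands.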